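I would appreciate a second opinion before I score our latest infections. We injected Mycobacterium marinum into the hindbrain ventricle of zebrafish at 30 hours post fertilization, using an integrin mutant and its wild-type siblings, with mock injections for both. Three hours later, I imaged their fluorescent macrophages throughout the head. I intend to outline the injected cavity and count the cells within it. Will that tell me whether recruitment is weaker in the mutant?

Yes, your outline is suitable. A cavity count becomes misleading when recruited cells collect outside the boundary, as happens in the otic vesicle at 4 days post fertilization. Macrophages enter the ear less readily at that age, so its surroundings have to be included. You injected the hindbrain ventricle at 30 hours, where counting inside after three hours works. No surrounding band is needed.

Code the image files to hide genotype, trace the ventricle through each stack, and count every macrophage within it once. For each genotype, take the average in infected embryos and subtract the average in mock-injected embryos. This allows for cells that were already present or came in response to the needle. Then compare the two net values.

If the mutant's value is lower, check whether it has fewer macrophages overall and whether they respond to an unrelated attractant such as leukotriene B4. Test tail fin amputation as well before suggesting that the defect is specific to infection, and confine that suggestion to the stimuli you tried.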